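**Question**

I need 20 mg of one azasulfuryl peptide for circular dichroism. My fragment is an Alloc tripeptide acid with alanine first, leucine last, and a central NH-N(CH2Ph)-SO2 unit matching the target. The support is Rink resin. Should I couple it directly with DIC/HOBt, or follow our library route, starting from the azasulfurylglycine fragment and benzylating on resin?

**Best answer**

Activating an acid beside an exotic linkage is worth a pause, because reagents can set off chemistry beyond their assigned site. Azasulfurylglycine fragments can lose two residues this way, delivering only the first to the resin. That failure depends on a hydrogen on the sulfonyl-bound hydrazide nitrogen, probably because it is removed as a proton, and is why those fragments need temporary Fmoc there.

Your nitrogen already carries benzyl, and fragments substituted there couple well. The library route would only add steps and an incomplete alkylation. Couple directly, using acid, DIC and HOBt at 1.25 equivalents each in DMF for 18 hours, then cap and continue as usual.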